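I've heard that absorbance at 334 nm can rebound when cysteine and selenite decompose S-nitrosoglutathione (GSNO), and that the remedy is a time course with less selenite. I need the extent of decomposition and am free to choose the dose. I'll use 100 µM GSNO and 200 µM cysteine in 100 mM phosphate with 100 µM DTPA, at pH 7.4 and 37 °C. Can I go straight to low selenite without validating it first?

A quick endpoint at 10 µM selenite or above would count light absorbed by secondary products as surviving GSNO, making decomposition look too small even after an A500 correction. Under your conditions, extent is known to remain readable at 0.5–3 µM, so yes, you can adopt that range directly. Stay inside it, because you cannot count on doses between 3 and 10 µM.

Take a spectrum of GSNO alone in a 1 cm cuvette. Add the selenite, follow it with cysteine, and collect full spectra every 30 seconds for 30 minutes. Include the ordinary controls, one without selenite and one without GSNO, but don't treat the second as a subtractable background, as GSNO may influence product formation. Plot A334 − A500, confirm that the 334 nm band fades, and divide the drop from the starting value to the minimum by the starting value.

Expect a slower reaction, and don't extend your answer to higher doses, where a trace's minimum supplies only a lower bound. Go ahead at 2 µM, and report the extent with that dose and its time.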